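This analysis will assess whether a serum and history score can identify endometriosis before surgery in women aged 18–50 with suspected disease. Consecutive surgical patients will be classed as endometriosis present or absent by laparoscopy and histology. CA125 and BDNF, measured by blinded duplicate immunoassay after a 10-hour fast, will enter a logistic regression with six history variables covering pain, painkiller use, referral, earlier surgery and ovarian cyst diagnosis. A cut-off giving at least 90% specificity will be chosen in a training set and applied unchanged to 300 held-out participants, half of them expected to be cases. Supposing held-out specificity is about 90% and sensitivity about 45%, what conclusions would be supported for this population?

The first thing I would consider is what else could make the score positive. Fibroids, adenomyosis and some benign cysts can raise CA125 or cause similar pain, and cyst history is itself one of your predictors. That would undermine the result if your controls were healthy volunteers. However, they are consecutive surgical patients with suspected endometriosis, so these conditions should be present at their usual frequency, and the false positives they cause are already counted in your 90% specificity. It would take a substantially different case mix to change that figure, which is a concern for use elsewhere, such as primary care, and much less so for this population.

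I would also ask whether the performance could be optimistic, since a cut-off chosen for high specificity often slips in new patients. Your design addresses that by fixing it in training and applying it unchanged. Provided the predictors and coefficients are likewise fixed, what remains is sampling uncertainty. With about 150 women per group, the 95% intervals would be roughly 84–94% for specificity and 37–53% for sensitivity. That establishes useful discrimination, although it does not prove that specificity is at least 90%.

You could conclude that the score identifies a little under half of endometriosis cases before surgery, with about one false positive per ten women without the disease. Among 300 participants, you would expect about 68 true positives and 15 false positives. The positive likelihood ratio is about 4.5, so a positive result raises the probability from 50% to about 82%. The negative likelihood ratio is about 0.61, leaving a 38% probability after a negative result. This supports the score as a moderately strong rule-in aid for similar women being considered for surgery. A positive result falls short of certainty, and a negative one cannot exclude endometriosis or justify withholding further investigation.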